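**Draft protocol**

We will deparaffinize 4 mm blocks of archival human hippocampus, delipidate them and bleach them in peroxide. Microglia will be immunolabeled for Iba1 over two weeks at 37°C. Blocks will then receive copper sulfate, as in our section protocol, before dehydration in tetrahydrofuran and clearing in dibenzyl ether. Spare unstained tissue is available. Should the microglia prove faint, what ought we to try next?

**Comments**

The draft borrows a cleanup step from thin sections and runs it on a finished stain. Whatever suppresses background at that stage also has access to the label, and a cost that is tolerable in one format may not be in another.

In cleared blocks, copper given last can suppress the specific signal, probably by affecting the fluorophores. Faint microglia would then be blamed on the antibody or the age of the tissue, and you would spend weeks on higher concentrations. Washing can't be relied on to bring the signal back. Not every lab finds this loss, so make the next run a test of applying copper before immunolabeling. Its effect on pigment lasts through the weeks that follow.

1. Bleach matched spare pieces, and wash twice in PBS for an hour each.
2. Give one set 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in the dark.
3. Wash twice in PBS for an hour each, then overnight.
4. Label and clear these alongside a copper-free set and a set treated as drafted, with no-primary controls.
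5. Using fixed settings, measure background and background-subtracted signal at surface and center. Switch to pretreatment if pigment dims and microglia stay bright.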